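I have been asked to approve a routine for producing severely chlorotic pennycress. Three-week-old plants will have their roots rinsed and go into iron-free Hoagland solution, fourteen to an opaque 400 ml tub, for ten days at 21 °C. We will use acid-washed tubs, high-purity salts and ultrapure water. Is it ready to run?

Stray iron is the usual fear, but the rinsing and clean materials cover that reasonably well. What stops me is the number of consumers on one small reservoir. Each gets a fraction of its contents, so any response that needs those contents can fade. Cells given extra cystine transporter show something similar: they import less than the protein level suggests, probably because transporters compete for a partner that brings them to the surface.

Does yellowing need anything from the solution? In Arabidopsis it apparently does. The uptake system induced by iron starvation also admits manganese and zinc, which probably worsen chlorosis. Crowded plants accumulate less of both and stay greener. At under 30 ml each, our pennycress might look misleadingly tolerant, though in this species that is only my suspicion.

I won't approve it yet. I'll ask for a pilot at one, four and fourteen plants per tub, with full-strength manganese and zinc and iron-fed controls at each density. Chlorophyll in leaves formed during treatment will decide it. Meanwhile I'll order enough tubs to give every plant 400 ml.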